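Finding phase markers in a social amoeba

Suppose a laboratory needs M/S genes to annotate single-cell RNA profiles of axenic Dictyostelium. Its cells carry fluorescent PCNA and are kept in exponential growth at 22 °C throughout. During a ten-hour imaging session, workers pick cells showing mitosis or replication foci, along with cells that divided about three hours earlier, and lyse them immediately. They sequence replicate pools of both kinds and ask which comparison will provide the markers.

Compare the mitotic and S-phase pools directly with the G2 pools by ordinary differential expression, and keep the significantly elevated genes.

More care is needed when cultures are synchronized by cold shock. There, the first division poorly reflects normal M/S expression, and transcripts peak before counts rise, so markers should come from the hours preceding the second division. These amoebae, however, stayed at 22 °C and were staged individually at collection. There is no recovery cycle to avoid, and cells picked early in the session are as usable as those picked late.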